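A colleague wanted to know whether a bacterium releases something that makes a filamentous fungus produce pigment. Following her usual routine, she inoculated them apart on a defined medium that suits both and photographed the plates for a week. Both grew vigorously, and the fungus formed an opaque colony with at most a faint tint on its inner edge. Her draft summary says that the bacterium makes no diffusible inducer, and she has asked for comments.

The summary goes further than these plates allow. An opaque colony may barely change colour even when an inducer reaches it, possibly because so much biomass leaves little for each cell. Switching to standard minimal medium is unlikely to help, since that also supports dense growth.

She should confine the food to two small plugs. This means pouring buffered salts agar with no added carbon or nitrogen, cutting two 15 mm wells and filling each with the medium its occupant prefers. After inoculating the plugs at several separations, she should examine the sparse hyphae that spread between them. Pigment on the bacterial side before contact would support induction at a distance, and a dialysis barrier would test for unseen touching. A faint response calls for still thinner growth.

This approach rests on observations of one species pair, so she must check that her fungus can spread from a plug and stays uncoloured when grown alone that way. She should not add nutrients to the base as a precaution against starvation, because that would bring back the thick growth.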